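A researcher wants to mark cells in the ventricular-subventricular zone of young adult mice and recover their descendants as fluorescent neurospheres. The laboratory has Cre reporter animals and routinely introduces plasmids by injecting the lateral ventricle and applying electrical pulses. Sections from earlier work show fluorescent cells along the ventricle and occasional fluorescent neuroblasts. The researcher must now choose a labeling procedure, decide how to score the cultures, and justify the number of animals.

Question 1. Most people would first electroporate GFAP-Cre and allow time for labeled stem cells to fill the sphere-forming pool. What should they expect, and why?

Answer. They should expect a normal number of spheres, with essentially none labeled, even after eight weeks. The likely explanation is that the route determines which cells receive plasmid. Roughly nine in ten labeled cells lie at the ventricular surface, and most express the ependymal marker FoxJ1. Another promoter cannot act in cells that the DNA never entered. The occasional neuroblasts offer no reassurance, because this population makes a few neurons without forming spheres.

Question 2. Which procedure should the researcher choose, and how should it be tested?

Answer. The researcher should induce GFAP-CreERT2 reporter mice with tamoxifen, which does not depend on access from the ventricle, although it also labels deeper astrocytes. This choice matters more than any later step. Direct transfection of sphere cells suits culture-only questions, while electroporation suits questions about ventricle-contacting cells.

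A pilot should include about three mice per method, with tamoxifen as the positive control and sections from parallel animals to verify electroporation. This check is worthwhile because the evidence is narrow and does not exclude rare late contributions. It does not cover embryos, neonates, viral delivery or spinal cord.

Question 3. How should the cultures be scored and the animal number calculated?

Answer. Define a minimum sphere size beforehand, and record smaller clusters separately. Electroporated cells stall at five to ten cells, and their clusters largely disappear within four weeks. Passage apparent positives to confirm self-renewal. Then divide labeled full-sized spheres by all full-sized spheres to obtain p, and use mice = desired labeled spheres / (p × spheres per mouse). With no positives among N spheres, p is below about 3/N at 95% confidence, ignoring variation between animals. That outcome calls for a different method instead of a larger cohort.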